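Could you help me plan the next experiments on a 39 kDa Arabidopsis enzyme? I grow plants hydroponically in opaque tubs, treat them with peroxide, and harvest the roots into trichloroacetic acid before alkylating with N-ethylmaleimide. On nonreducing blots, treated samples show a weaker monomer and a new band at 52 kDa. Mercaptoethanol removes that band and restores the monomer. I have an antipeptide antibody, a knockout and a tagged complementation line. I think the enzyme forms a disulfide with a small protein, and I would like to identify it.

A disulfide-linked partner is a sound working hypothesis. In green tissue, a band at this position would first raise suspicion of the abundant Rubisco large subunit, which can give more nonspecific signal without reductant. Your samples are roots grown away from light, so they contain essentially no Rubisco. That concern does not apply, and you can proceed in the usual way.

1. Repeat the treatment with independent batches of plants. Keep the acid extraction and alkylation, which limit disulfide formation and exchange after harvest.
2. Split each extract into reduced and unreduced aliquots. Run them on separate gels or leave empty lanes between them, because reductant can diffuse sideways.
3. Include treated knockout roots as the routine antibody control. Both bands should be absent. Confirm that the tagged line gives both bands, each shifted by the mass of the tag.
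4. Immunoprecipitate the tagged enzyme from treated, alkylated extracts without reductant, after diluting any denaturant to a level that the antibody tolerates. Process untagged roots alongside them.
5. Separate the eluates on a nonreducing gel. Excise the complex and the matching region of the control lane, then reduce, alkylate and digest the proteins for mass spectrometry.
6. Rank the proteins enriched over the control. Favor those with cysteines and a mass of roughly 13 kDa, allowing some latitude because linked proteins can migrate irregularly.
7. Test the best candidate with its own antibody or a mutant line. Its signal should coincide with the unreduced complex and move to its monomer position on reduction.
8. Replace the enzyme's candidate cysteines with serine, one at a time, and see which substitution prevents the complex from forming.

The loss of monomer on oxidation and its return on reduction already support your reading. These steps should establish the partner and the cysteine involved.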